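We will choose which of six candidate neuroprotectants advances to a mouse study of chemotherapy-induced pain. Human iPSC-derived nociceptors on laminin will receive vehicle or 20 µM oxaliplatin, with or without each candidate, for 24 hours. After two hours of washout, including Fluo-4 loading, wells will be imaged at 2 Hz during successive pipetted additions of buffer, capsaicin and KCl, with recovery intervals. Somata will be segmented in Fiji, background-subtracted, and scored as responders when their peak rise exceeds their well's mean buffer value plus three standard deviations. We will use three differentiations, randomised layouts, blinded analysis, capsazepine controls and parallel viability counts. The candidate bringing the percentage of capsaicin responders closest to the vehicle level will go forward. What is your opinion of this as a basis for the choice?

Let's follow one well from treatment to score. Oxaliplatin could kill neurons and leave an unrepresentative population, but the viability counts and KCl responses should expose that. A candidate could block TRPV1 directly, although two hours of washout makes lingering block less likely. Capsazepine tells us whether the capsaicin signal comes through the expected channel, and 2 Hz is fast enough for somatic calcium rises lasting seconds.

Now we come to the threshold. Pipetting buffer applies fluid shear to sensory neurons, some of which can respond mechanically, and that recording window also catches spontaneous firing. Oxaliplatin can increase both mechanical sensitivity and excitability, and those changes may outlast washout. The buffer value may therefore contain part of the injury we want to measure. Even a few strongly responding cells would lift the well's mean and inflate its standard deviation, which we then multiply by three.

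An identical capsaicin response could consequently pass in a vehicle well and fail in an oxaliplatin well. Real sensitisation could be hidden, or appear as lost responsiveness. Each candidate could also shift its own threshold, so one that worsens buffer responses might pull an elevated responder percentage back towards vehicle and look protective. Neither capsazepine nor viability counts would reveal this, and the bias would recur across differentiations.

As written, we run a substantial risk of advancing the wrong compound. I am fairly confident in the mechanism, though only the traces can show its size. We should make two changes, both using the same recordings. First, we should measure each capsaicin rise from its immediately preceding baseline and apply one threshold across all treatments within a differentiation, set from quiet periods before any addition in vehicle wells. Second, we should score buffer responses as a separate outcome, so that a candidate advances only if it corrects a clear oxaliplatin shift in capsaicin responses without leaving buffer responses elevated.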